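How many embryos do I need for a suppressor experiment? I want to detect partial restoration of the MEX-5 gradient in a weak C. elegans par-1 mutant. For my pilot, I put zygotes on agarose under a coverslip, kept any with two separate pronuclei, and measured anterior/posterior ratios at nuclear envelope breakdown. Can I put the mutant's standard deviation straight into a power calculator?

**Best answer:** Repeat the pilot first. Two separate pronuclei can be visible while polarity is still forming, and coverslip pressure then may inflate a weak mutant's variance even when wild type looks fine. Let zygotes polarize in the mother. Stage them immediately on mounting, before viewing fluorescence, and keep only those between maternal pronuclear migration and envelope breakdown, in every genotype. Never let younger ones catch up on the slide. Use the new standard deviation. The evidence comes from one allele, so compare early and late mounts for yours.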